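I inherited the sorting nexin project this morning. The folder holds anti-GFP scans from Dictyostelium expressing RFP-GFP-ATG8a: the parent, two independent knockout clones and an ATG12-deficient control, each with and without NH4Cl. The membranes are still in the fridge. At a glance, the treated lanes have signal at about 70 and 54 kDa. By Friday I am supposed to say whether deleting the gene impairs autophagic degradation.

My reflex is to measure free GFP and call the 54 kDa band an intermediate. But that habit comes from reporters with a single GFP. Here, taking off ATG8a can leave the two fluorophores connected, and two lots of 27 make 54. That band may be the very product I need. If I score an empty 27 kDa position, even the parent will read zero and I will miss any defect.

Size alone is not proof, and I cannot assume all linkers behave alike. I will check the plasmid map, reprobe for RFP, and see whether anti-ATG8a recognizes only the upper band. Above all, the lower band should be weaker without ATG12. A remnant would not bother me, since those cells still make some autolysosomes.

If that holds, I will subtract background and take the 54 kDa signal over the sum of both bands, comparing treated lanes with each other. Free GFP joins the product only if I find some that tracks autophagy. A lower fraction in both clones would suggest impairment, which I would check by looking for a smaller share of red-only puncta in live cells.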